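Streptozotocin slips into insulin-producing cells through a glucose transporter, so you'd expect it to kill only them. In cultured mouse islets, it does so within a narrow dose range. Go a little higher and nearly everything dies, whether directly or through the islet's collapse we don't know.

Now take MRS, a broth for growing bacteria. Bile duct cells tolerate amounts that poison bronchial cells. Borrow the dose from one for the other, and you'll accuse the bacteria of what the broth did. Both mistakes give wholesale injury a specific explanation.

Let's design something.

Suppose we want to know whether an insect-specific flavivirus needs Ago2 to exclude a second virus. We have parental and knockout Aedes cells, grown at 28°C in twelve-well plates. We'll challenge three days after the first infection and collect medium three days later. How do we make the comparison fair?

Notice that we're assuming two kinds of cell can bear one exposure, and if either can't, its collapse becomes our signal. Our knockout is like those bronchial cells. Lacking RNA interference, it can lose well over half its viability to this ordinarily mild virus, which probably makes exclusion look enormous.

You'll suggest matching cell numbers and checking challenge-only titres. Do both, but both can pass while infected knockouts go on to die. So add first-virus-only wells, watch them through day six, and divide their MTT viability signal by that of the same line's mock. Until those ratios are comparable, continued suppression can't even tell you that Ago2 is dispensable.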